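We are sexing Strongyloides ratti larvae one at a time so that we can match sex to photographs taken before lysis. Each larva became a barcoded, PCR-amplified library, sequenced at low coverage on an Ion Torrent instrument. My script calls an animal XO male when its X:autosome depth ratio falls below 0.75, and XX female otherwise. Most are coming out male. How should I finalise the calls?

Reset the cutoff using known females, because yours could classify every female as male. The S. ratti X is about 20% GC against 22% for the autosomes, and PCR can disfavour such AT-rich DNA. This probably explains why XX larvae can read near 0.7. Support is thin and experience varies among laboratories, so test it on your instrument.

Run several single infective larvae, which are always XX, through identical lysis, amplification, sequencing and filtering. Call their mean ratio b, and divide each unknown's ratio by it. Females should cluster near 1 and males near 0.5. Leave intermediate animals unassigned. If b were 0.7, raw male ratios would sit near 0.35.

Until controls arrive, split uniquely mappable sequence into fragment-sized windows and average autosomal depth within narrow GC bins. Predict each X window's depth from its bin, omitting bins with little autosomal data. Mean predicted X depth divided by mean autosomal depth estimates b. Recalculate the observed ratio on those same windows, and check that corrected ratios agree across X scaffolds.

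Prefer the controls, since this model can miss mapping and assembly faults.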